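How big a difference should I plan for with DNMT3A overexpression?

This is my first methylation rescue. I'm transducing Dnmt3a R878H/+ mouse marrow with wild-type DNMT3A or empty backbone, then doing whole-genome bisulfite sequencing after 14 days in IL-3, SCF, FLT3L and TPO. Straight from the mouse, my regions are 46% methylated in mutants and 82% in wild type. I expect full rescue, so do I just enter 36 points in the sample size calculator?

Best answer: Enter about 18. Your backbone control should gain methylation too, because heterozygous cells have residual DNMT3A activity and culture probably keeps the protein abundant. Dnmt3a-null controls would barely shift.

Predict your control as 46 + 36f, where f is the fraction that culture restores. Guessing 0.25 to 0.5 gives 55–64%. Plan for 64%, which halves the effect and roughly quadruples the replicates. Data on this are sparse, so measure f in a 14-day backbone pilot if possible. Afterwards, judge rescue against the control harvested that same day.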